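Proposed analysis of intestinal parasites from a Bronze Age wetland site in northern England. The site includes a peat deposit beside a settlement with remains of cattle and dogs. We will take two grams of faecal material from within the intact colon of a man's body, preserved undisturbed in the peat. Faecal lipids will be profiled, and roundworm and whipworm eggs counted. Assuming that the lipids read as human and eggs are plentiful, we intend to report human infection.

The sample will come from inside an intact human colon, which settles whose faeces it is. Attribution becomes a problem with loose coprolites at prehistoric British settlements, where human lipid profiles can accompany abundant dog DNA. Such finds need their host DNA checked before their parasites are assigned to people. Here, the neighbouring dogs cannot have produced the material, and even dog DNA from a meal would leave it his.

Work will follow the normal course:

1. Document the sampling point and the condition of the gut wall.
2. Withdraw the contents with clean instruments, and collect nearby peat to assess background eggs.
3. Reserve portions for lipids and the archive.
4. Weigh, disaggregate and microsieve the remainder, processing the peat likewise.
5. Identify eggs by shape and dimensions, count them in a measured fraction of the suspension and scale to eggs per gram.

No host test is required. We will report plentiful roundworm or whipworm eggs in the gut contents as evidence that this man was infected.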